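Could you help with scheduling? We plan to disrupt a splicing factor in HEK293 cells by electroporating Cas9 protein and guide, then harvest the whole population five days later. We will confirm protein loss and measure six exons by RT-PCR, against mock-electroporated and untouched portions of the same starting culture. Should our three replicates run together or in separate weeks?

Replication helps only if the baseline is sound, and a control altered by its own preparation can drift towards the treatment and conceal an effect. In knockout work, selected Cas9-only clones can retain a band yet carry far less protein than the parental line, so that perhaps only the most sensitive exons differ. Repeats would never expose that.

This requires a derived line standing in for the parent, however. You select no clones, and your untouched cells are the parent, so they define the normal level.

Go ahead with three independent electroporations in separate weeks. Harvest all arms together each time, calculate each exon's included fraction, and compare within runs.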